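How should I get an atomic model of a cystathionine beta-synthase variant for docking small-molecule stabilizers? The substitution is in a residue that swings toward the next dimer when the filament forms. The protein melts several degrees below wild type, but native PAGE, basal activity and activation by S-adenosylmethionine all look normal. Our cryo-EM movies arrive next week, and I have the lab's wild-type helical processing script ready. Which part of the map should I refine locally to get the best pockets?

Find out which particle you have before choosing pockets. An altered interface residue plus reduced stability warns that your grids may hold mostly free dimers. Dimers can catalyze and respond to activator, and gel bands do not establish filaments, so your script could miss the main population.

Blob-pick dimers first, boxing at 1.5–2 times their longest axis, with a larger pick for tetramers and no helical symmetry. Build your docking model from the dominant species. The evidence is preliminary, so compare identically frozen wild type and add tracing if filaments appear.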